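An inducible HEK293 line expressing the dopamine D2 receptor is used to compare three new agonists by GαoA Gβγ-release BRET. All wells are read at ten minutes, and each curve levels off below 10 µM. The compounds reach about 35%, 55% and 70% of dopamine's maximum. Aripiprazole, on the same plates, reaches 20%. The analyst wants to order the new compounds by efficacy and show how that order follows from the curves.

Aripiprazole reaches only a fifth of dopamine's response here. When D2 receptors are plentiful and couple efficiently to GαoA, even this weak agonist can saturate the sensor, and plateaus no longer rank efficacy. Its low plateau shows that weak agonists are not saturating this system, so the ordinary comparison of maxima applies, as the following steps show.

1. Begin with binding. At concentration A, an agonist with functional dissociation constant KA occupies a fraction A/(A + KA) of the receptors.

2. Occupied receptors generate a stimulus S = τA/(A + KA). The efficacy τ combines the ligand's ability to activate the receptor with receptor number and coupling efficiency.

3. The sensor pool is finite. With a slope of one, the response as a fraction of the system maximum is S/(1 + S), which equals τA/(τA + A + KA).

4. At high concentration, this approaches the plateau P = τ/(1 + τ). Values of τ above about ten crowd together near the ceiling, whereas smaller values give well separated plateaus.

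5. P always rises with τ, and dividing every plateau by dopamine's preserves their order. Because the cells and read time are shared, that order reflects the ligands themselves.

In practice, subtract the vehicle signal, normalise to dopamine on each plate, and fit each concentration-response curve with its maximum free. Then compare the fitted maxima and their confidence intervals across independent experiments. Provided the differences exceed the uncertainty, the 70% compound has the highest efficacy, followed by the 55% compound and then the 35% compound. All three are partial agonists in these cells, and no second readout is needed to rank them.

Findings on GαoA saturation are mixed across laboratories, and expression matters. Keep aripiprazole on the plates, and recheck its plateau and dopamine's potency whenever the induction conditions change.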